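A membrane biochemist would naturally assume that changing one catalytic amino acid gives the same protein, switched off. With the yeast lipid pump Drs2p, however, the customary change also makes the pump and its companion subunit scarce, perhaps because they hold together poorly. Blocking another step of the reaction gives an inactive pump in normal amounts.

A protein's parts serve several purposes at once, so the way it is switched off determines what else is lost.

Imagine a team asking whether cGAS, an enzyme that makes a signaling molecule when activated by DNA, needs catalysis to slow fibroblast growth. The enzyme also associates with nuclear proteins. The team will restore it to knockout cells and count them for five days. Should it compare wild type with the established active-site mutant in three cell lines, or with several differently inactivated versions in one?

The established mutant is the counterpart of the customary dead pump. Should it carry a second defect, that defect could follow it into all three lines, producing impressive agreement that catalysis matters. Unlike the pump's poor yield, moreover, a lost interaction would escape a check of protein abundance.

Whether cGAS has this problem needs testing, and the second design tests it. A respected, well-expressed dead mutant can fail while another inactive version does the job perfectly. In the enzyme RNase L, active-site mutant R667A cannot restrain cell migration, but Y312A, which binds its activator poorly, can.

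The team should pair its mutant with a single substitution at an activating DNA contact and, because DNA binding may have other roles, wild type treated with a selective inhibitor. It should match expression and measure the signaling molecule in each. If growth still slows under any verifiably inactive condition, that outweighs the standard mutant's failure.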